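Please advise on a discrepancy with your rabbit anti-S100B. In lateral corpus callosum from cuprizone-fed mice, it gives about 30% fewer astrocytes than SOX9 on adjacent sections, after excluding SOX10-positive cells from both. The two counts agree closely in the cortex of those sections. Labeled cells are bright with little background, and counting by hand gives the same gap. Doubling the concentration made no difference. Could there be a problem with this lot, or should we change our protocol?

A faulty lot is unlikely, and I would keep your staining protocol but count with another marker here. Bright cells, agreement in cortex and no gain from doubling the concentration all suggest that the antibody is working.

The possibilities, in order, are these:

1. Many astrocytes in the mouse lateral callosum lack detectable S100B, with or without cuprizone, so it can undercount them by roughly a third. They should still show GFAP or ALDH1L1 with astrocyte morphology. Check the demyelinated midline on your existing slides, where nearly all GFAP-positive astrocytes express S100B and the gap should narrow.
2. Some SOX9-positive cells may be progenitors or immature astrocytes. The lateral callosum borders the subventricular zone, whose progenitors express SOX9 and can be recruited after cuprizone, while S100B appears later in astrocyte maturation. Excluding SOX10 would not remove them. Check whether the gap is greatest near the ventricle, and draw your region to exclude the subventricular zone and ependyma.
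3. The counting rules may differ in crowded tissue. SOX9 nuclei separate easily, whereas enlarged S100B cell bodies overlap and can be wrongly assigned to a neighboring SOX10 nucleus, even by eye. Score each DAPI nucleus through the stack rather than on a projection.

The quickest test is to stain S100B, GFAP, SOX10 and DAPI together, using primaries from different hosts, such as chicken GFAP and mouse or guinea pig SOX10. Include every group at the same level, untreated mice too. SOX10-negative cell bodies with GFAP but no S100B would confirm the undercount. If these are rare, swap GFAP for goat SOX9. If the gap then disappears, it came from counting or sampling. Otherwise, examine the next section for Ki67 or nestin. Progenitors and reactive astrocytes share these markers and GFAP, so weigh position and shape too.

For your results, I would report SOX9-positive, SOX10-negative cells outside the subventricular zone, with the S100B-positive fraction given separately, and confirm group differences with GFAP or ALDH1L1. Keep the mediolateral position fixed and analyze midline and lateral fields separately. The missed share is not well established and may differ between groups, so don't apply a correction factor. If S100B also fails in control tissue that previously stained well, please send us the lot number and images.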